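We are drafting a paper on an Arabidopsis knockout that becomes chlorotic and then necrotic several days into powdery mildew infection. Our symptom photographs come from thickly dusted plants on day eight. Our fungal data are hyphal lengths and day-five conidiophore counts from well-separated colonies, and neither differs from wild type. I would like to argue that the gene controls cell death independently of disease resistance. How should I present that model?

The model needs another experiment, because your symptoms and fungal counts come from different conditions. Thick dusting can provoke earlier, more extensive necrosis. Your separated colonies probably grew on tissue that was still alive, so they support only the claim that early growth is normal.

Measure reproduction where the lesions occur. Deposit roughly 100 conidia/mm² on three-week-old plants of both genotypes at once, verified on agar-coated coverslips. After seven days, stain ten or more leaves per genotype, all from different plants, with trypan blue. Sample five random 0.16 mm² fields on each, without avoiding dead or uncolonized ground. As colonies overlap, report mature conidiophores divided by sampled area. Replicate by plant, repeat independently and include uninoculated controls.

Present this beside a parallel sparse assay. If late sporulation drops, describe late-acting resistance associated with necrosis, leaving causation open. If it holds steady despite about three days of lesions, your model gains support. Avoid attributing any difference to dose alone unless you also compare doses on the same day in the same units.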